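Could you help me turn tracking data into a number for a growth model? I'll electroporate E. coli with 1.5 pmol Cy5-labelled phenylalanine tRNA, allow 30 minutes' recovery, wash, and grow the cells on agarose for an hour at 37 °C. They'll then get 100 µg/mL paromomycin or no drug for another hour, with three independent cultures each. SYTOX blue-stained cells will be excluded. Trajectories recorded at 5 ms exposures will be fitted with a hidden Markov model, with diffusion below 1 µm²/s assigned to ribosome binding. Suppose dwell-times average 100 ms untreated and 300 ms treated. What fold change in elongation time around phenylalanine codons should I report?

The first consideration is what one dwell represents. A labelled tRNA enters the A site, moves to the P site, stays while the next codon is decoded, and leaves after the following translocation. It therefore spans roughly two elongation cycles, so dwells of 100 and 300 ms imply about 50 and 150 ms per codon. The untreated value, around 20 codons per second, is reasonable for E. coli at 37 °C. The factor of two matters for absolute rates but cancels in the ratio.

Photobleaching could compress that ratio if dwells were measured as the lengths of visible bound segments. A hidden Markov model instead estimates them from transition probabilities per frame, so a trajectory that ends is not counted as a departure. Dwells of 20 and 60 frames are also well resolved. Provided the values come from the fitted transitions, bleaching should mainly cost precision.

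Paromomycin also promotes near-cognate binding, so some slow events could reflect misreading or rejected tRNAs. Ordinary sampling is mostly too brief to register at 5 ms, while a misincorporated tRNA still reports on elongation, although at another codon. To explain the whole increase without any slowing, nonproductive events would have to be both common and long, for example a fifth of all events lasting over a second. Slower cycling is the likelier explanation, since paromomycin inhibits translocation and dead, permeable cells are excluded.

The number to report is an approximately threefold increase in elongation time around phenylalanine codons, equivalent to a local rate one third of the untreated rate. The model can use roughly 50 versus 150 ms per codon, described as estimates from tRNA dwell times after one hour in 100 µg/mL paromomycin. This is an elongation parameter, and growth rate need not change by the same factor.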